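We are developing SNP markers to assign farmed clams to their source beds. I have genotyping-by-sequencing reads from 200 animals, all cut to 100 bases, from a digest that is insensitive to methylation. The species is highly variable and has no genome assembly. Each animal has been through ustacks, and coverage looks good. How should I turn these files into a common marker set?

Merge the animals by running ustacks again, this time on their consensus sequences with `-m 1`. The customary cstacks route may quietly discard the majority of shared loci, especially those with plentiful reads. To prepare the input, give each consensus a unique name containing its clam's identifier and combine them as FASTQ with one high quality value throughout. Every entry is a finished locus, hence the minimum depth of one. Begin with `-M 2 -N 4`.

Select tags occurring in at least 100 clams. Next, use an all-against-all blastn search to collapse those sharing 98% identity or more, since uncollapsed alleles draw reads apart and make heterozygotes appear homozygous. Follow with Bowtie 2 and GATK, accepting genotypes backed by about eight reads or more.

Experience with this procedure is confined to a few plants and older software, so compare its yield against cstacks on your clams. Your digest does not favour low-copy DNA, so screen for repeats as well. Tighten the clustering if excessive heterozygosity suggests that paralogs have merged.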